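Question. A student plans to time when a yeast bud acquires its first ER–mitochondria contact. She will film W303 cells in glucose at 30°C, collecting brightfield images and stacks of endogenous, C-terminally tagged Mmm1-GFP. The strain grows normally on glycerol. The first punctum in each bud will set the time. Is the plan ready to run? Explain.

Model answer. Not yet, because one label alone establishes each object's identity. Labels often reach things that their original validation never looked for. A mouse GFAP-CreER line meant to alter glia, for example, also alters rare skin vessel cells, which surveys with only the expected stains miss.

Here the overlooked objects are Mmm1 foci with no neighbouring mitochondrion or detectable ERMES partner. They occur in about a quarter of tagged cells, despite normal growth. One in a bud could make the recorded time too early, even suggesting that contacts precede mitochondrial entry.

She should tag endogenous Mdm12 or Mdm34 at its C terminus, add a matrix marker and take whole-cell stacks at 0.2–0.3 µm steps. A new focus should count only if it stays beside a mitochondrion and lasts a minute.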